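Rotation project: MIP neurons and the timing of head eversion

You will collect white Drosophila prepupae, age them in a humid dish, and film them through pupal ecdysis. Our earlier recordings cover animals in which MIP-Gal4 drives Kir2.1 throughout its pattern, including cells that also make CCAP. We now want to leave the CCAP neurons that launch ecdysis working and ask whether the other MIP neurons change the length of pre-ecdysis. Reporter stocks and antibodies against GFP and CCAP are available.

1. Map the cells to be spared by segment and marker, because each marker offers a possible Gal80 promoter. Give priority to abdominal neuromeres 1–4. Their ecdysis-starting neurons express CCAP, MIP, allatostatin CC and both bursicon subunits. Silencing them stretches a roughly ten-minute pre-ecdysis beyond an hour or prevents the switch.

2. Start with Pburs-Gal80 or Burs-Gal80 in the MIP-Gal4, UAS-Kir2.1 background. This is the most important choice. CCAP-Gal80 sounds right but leaves some MIP-Gal4 activity in these cells, whereas the bursicon lines suppress it. What counts is whether each cell makes enough Gal80 for its Gal4. Choose Pburs for the narrower pattern.

3. Note what your line misses. The CCAP/MIP neurons of neuromeres 8–9 are mapped as bursicon-negative, so expect them to remain silenced. To spare them too, try adding CCAP-Gal80 to the bursicon line, and validate this untested combination.

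4. Cross every candidate to MIP-Gal4 with UAS-mCD8-GFP. Use this exact driver, since blocking CCAP-Gal4 does not show that a line blocks MIP-Gal4.

5. Dissect at pupal ecdysis and stain for GFP and CCAP. In every relevant segment, look for peptide without GFP in spared cells and for GFP in the targets. Stage matters because the ranking rests on qualitative reporter staining in wandering larvae. The bursicon lines do protect ecdysis timing against CCAP-Gal4-driven Kir2.1, which supports their activity in pupae, but other drivers or insertions may rank differently.

6. Film each Gal80 genotype, the genotype without Gal80, and parental controls. Subtract pre-ecdysis onset from ecdysis onset for each animal, and record failures separately so that they are not lost from the analysis.

7. Interpret timing with the images, since lines differ in both leakage and coverage. Leakage should favor delay and could conceal an acceleration, although that bias is unmeasured. CCAP-Gal80 animals still switch, even early, so successful ecdysis cannot prove full protection. That line may suffice if you only need the cells to remain functional.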